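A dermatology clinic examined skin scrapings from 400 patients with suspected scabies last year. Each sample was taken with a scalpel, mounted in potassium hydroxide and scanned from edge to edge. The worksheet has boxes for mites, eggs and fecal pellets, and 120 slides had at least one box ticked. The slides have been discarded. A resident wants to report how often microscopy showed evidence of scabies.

**1. Did 70% of these patients have no microscopic evidence of scabies?**

The records cannot tell us. Scalpels cut mites apart and hatching leaves broken shells. A reader seeking whole specimens may pass over these as debris, however complete the scan. Up to roughly a third of positives could be lost.

**2. What should the resident report?**

She should first ask the readers how they scored fragments. If they reliably counted them, 120/400 stands. Otherwise, she should report "30% with mites, eggs or fecal pellets recorded" as a lower bound, adding that fragments were not recorded separately. She should not scale it up, because evidence on the size of the loss is thin.

**3. How can the clinic measure its own loss?**

It should train readers with reference images and add two boxes. One is for mite fragments, meaning detached mouthparts, body pieces or legs. The other is for eggshell fragments, meaning split shells, halves, slivers or scraps. Positivity from all five boxes minus positivity from the original three shows what fragments add.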